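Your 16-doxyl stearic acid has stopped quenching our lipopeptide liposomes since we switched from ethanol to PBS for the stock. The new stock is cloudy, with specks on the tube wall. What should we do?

Go back to ethanol for the stock. 16-Doxyl stearic acid dissolves poorly in PBS, so the cloudiness and specks are almost certainly undissolved quencher, and little is reaching your liposomes. Repeat any measurements made with that stock, because the delivered dose is unknown.

Dissolve fresh material at 10 to 20 mM in ethanol, check that it is clear, and store it tightly capped in glass at −20 °C, away from light. Warm it to room temperature before opening. Add it directly into the liposome suspension while mixing, then allow 15 to 30 minutes. For 1 mL of 500 µM lipid, 5 µL of 10 mM stock gives about 10 mol% quencher and 0.5% ethanol. Run an ethanol-only control alongside.

If you switched because the sample cannot tolerate ethanol, dry the required amount as a thin film in glass under nitrogen, add the liposomes, and mix gently for about an hour above the lipid transition temperature. Transfer may be incomplete, so for more reliable loading, include the quencher with the lipids when making the vesicles.

Should a clear stock still fail, try it on a liposome batch that worked before to separate a quencher problem from a sample problem. Keep the cloudy tube if material is scarce, as the specks should redissolve in ethanol, although you would need to remeasure the concentration.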